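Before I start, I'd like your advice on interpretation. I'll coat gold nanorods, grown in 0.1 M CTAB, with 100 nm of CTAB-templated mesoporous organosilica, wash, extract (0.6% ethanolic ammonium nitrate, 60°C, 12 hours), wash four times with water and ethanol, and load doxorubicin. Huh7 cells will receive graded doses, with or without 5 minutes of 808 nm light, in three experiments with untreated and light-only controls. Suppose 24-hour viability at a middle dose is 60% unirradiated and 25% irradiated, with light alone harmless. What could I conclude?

My first thought is about CTAB, since it both coats the growing rods and templates the shell, and it damages membranes at low micromolar concentrations. Could leftover surfactant be doing the killing? An appreciable amount would have to survive processing and then escape into the medium. Twelve hours in hot ethanolic ammonium nitrate removes it by ion exchange, and four washes clear what has been displaced. Extracted organosilica and gold are generally well tolerated at ordinary doses, so I expect a small contribution at most. Any baseline carrier toxicity is also present in both arms, making it a poor explanation for the fall from 60% to 25%.

Next I wonder what the light is doing. Its harmlessness alone means that the additional killing requires the particles. Gold nanorods resonant near 808 nm produce heat, which can injure cells directly, speed doxorubicin release and increase sensitivity to the drug. Any of these could contribute substantially, but all are ways in which the formulation is meant to work.

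I would conclude that the loaded particles are cytotoxic in the dark, most likely through doxorubicin, and that irradiation markedly enhances their effect, consistent with combined chemotherapy and photothermal action. At that dose, viability falls by 35 percentage points, to about 42% of its unirradiated value. If I wanted to go further and apportion the killing between heat and drug, or claim synergy, I would need drug-free particles with and without light across the same doses.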